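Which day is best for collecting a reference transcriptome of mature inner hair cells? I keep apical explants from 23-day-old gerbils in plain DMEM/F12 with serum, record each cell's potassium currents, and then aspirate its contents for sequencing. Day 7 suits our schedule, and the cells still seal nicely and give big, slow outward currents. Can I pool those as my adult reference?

Those slow currents are what remains after millimolar calcium suppresses the resting transducer current that keeps these cells mature. They stay recordable for at least eight days, but lose fast BK current around day 5 and regain the immature inward rectifier I_K1, roughly 100 pA by day 8. Use fresh tissue for your reference. If you must culture, preserve more BK by buffering free calcium to about 40 µM with roughly 2.2 mM HEDTA. Evidence is limited, so verify the calcium and compare currents with fresh cells before pooling.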